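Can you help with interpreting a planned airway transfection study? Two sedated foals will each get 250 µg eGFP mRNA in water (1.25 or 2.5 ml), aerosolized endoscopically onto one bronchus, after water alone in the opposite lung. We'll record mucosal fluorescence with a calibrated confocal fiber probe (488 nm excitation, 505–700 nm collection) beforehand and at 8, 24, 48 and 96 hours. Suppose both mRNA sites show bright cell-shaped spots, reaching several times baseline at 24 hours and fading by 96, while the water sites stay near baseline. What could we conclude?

I start from what eGFP imaging relies on in cultured cells, which is that little else glows under 488 nm light. Airway wall doesn't fully meet that condition. Elastin and flavins emit within 505–700 nm, and a single broad channel can't separate them from eGFP by colour.

Could that background produce this result? Elastin appears as fibres and should be present beforehand and in both lungs. To mislead me, the background would have to become cell-shaped, rise severalfold and fade, only at the mRNA sites in both foals. The water sites also experience hypotonic fluid and repeated probe contact, so their flat readings argue strongly against ordinary autofluorescence or procedural injury.

What water doesn't reproduce is an innate response to RNA, which might recruit autofluorescent leukocytes on a similar schedule. I can't strictly exclude that. However, newly recruited neutrophils and monocytes are usually dim, and the strikingly bright macrophages seen with these probes in humans are mainly those loaded with tobacco tar. I see little reason to expect that brightness in foals, whereas bright cells peaking at 24 hours and fading over days fit translation of a short-lived mRNA followed by eGFP turnover.

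I would conclude that aerosolized mRNA in water very likely produced local, transient eGFP expression in both foals. That establishes feasibility, without identifying the better volume, the fraction of cells transfected or their type. A 24-hour brushing or biopsy stained for GFP and cytokeratin would be needed to claim specifically epithelial expression.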